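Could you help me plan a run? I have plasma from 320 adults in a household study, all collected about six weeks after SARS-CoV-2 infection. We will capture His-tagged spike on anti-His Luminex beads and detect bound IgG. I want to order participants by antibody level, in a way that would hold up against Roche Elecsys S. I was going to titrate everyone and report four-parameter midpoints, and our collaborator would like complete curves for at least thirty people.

Each reading combines antibody bound to spike with nonspecific binding to the bead. As plasma becomes more concentrated, the signal rises and levels off, but different people's curves can level off at heights orders of magnitude apart. A fitted midpoint, or EC50, is defined against each person's own plateau, so a faint curve and one a hundred times taller can receive the same value.

This is the likely reason that EC50 shows weak or no agreement with Elecsys S in your kind of assay. Single-dilution signal and area under the curve (AUC) both agree well, so the most valuable change is to rank by signal. Here is the plan.

1. Mix antigen-free beads into every well, so that each participant has their own measure of nonspecific binding.
2. Titrate the same positive plasma pool on every plate. Use it to follow drift and, if needed, to calibrate against a reference standard.
3. Run all 320 samples at 1/100. This has not been shown to be the best dilution, but it works and gives near-maximal signal, which still ranks samples well. Using more plasma adds noise and risks a prozone, where excess antibody lowers the reading.
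4. Score each person as log(spike-bead signal / empty-bead signal). For example, readings of 10,000 and 100 would give 2 in base-ten logs.
5. For your collaborator's thirty, run eight fourfold dilutions from 1/25, ending at 1/409,600. Subtract the empty-bead signal at each point and calculate trapezoidal AUC against log dilution, using an identical range for everyone. Leave the curves on their original scale.

If the strongest samples bunch at one bead or detector ceiling, try diluting them further first. Describe the results as a ranking, because doubled signal need not mean doubled antibody.

Use the 1/100 score for the whole cohort, and send your collaborator the curves with their AUCs.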